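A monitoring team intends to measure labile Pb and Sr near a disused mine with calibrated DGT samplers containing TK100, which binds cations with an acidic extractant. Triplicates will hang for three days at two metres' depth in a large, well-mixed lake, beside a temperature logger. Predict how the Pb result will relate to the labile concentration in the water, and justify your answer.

The sampler releases a reagent while collecting, which raises the possibility that it manufactures some of its own signal. For that to happen, the reagent must build up next to a store of releasable analyte. In soil, TK100 lies against stationary, Pb-bearing particles and reads about three to ten times higher than Chelex, probably because its protons free the metal.

These samplers, however, hang in a large body of moving water, which carries the protons off and dilutes them. The result should approximate the time-averaged labile Pb concentration. The team should use TK100 for both elements as planned, correct the eluted mass for recovery, and calculate concentrations with diffusion coefficients for the logged temperature.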